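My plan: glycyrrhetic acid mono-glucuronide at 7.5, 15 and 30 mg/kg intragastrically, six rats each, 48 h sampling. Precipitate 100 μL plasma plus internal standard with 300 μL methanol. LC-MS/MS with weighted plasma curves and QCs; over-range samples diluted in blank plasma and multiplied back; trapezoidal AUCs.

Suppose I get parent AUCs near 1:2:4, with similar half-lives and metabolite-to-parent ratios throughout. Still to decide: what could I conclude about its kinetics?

I'll begin with the blank plasma, since it mainly touches the high-dose peaks. Besides diluting, it adds albumin, phospholipids and enzymes. Methanol releases albumin-bound drug, and the diluted matrix matches the calibrators, so I expect a proportional response. If diluted samples supplied half the AUC, even a 15% bias would shift it only about 8%. Hiding real nonlinearity would take a much larger error that happened to cancel it, and a dilution QC would expose that.

Could the plasma or methanol alter the analyte? This ether glucuronide is fairly stable, and plasma glucuronidase works poorly at neutral pH. Three volumes of methanol largely stop enzymes and keep both compounds dissolved, without appreciably esterifying them during ordinary handling. Any constant extraction or tube loss is shared by the calibrators.

I would conclude that the kinetics are approximately linear, with dose-proportional exposure from 7.5 to 30 mg/kg intragastrically in rats. Similar half-lives and metabolite ratios support this, giving no sign of saturated elimination or conversion. I'd report dose-normalised AUCs and the log AUC versus log dose slope, which should be near one. Apparent clearance, CL/F, is constant over this range, though separating clearance from bioavailability needs intravenous data.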